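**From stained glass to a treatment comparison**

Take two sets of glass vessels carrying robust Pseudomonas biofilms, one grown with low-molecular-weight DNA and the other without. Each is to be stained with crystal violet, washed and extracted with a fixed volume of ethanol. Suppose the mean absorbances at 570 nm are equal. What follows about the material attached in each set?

A hasty reading would equate equal absorbance with equal bound dye. In these biofilms, DNA increases the dye left on the glass while the ethanol reading barely moves.

Let a vessel bind an amount of dye D, of which ethanol releases a fraction f. Its blank-corrected absorbance is

E = k × f × D,

where k depends on solvent, volume and path length. Equal E establishes only equal f × D. A larger D with a smaller f gives the same number, and averaging replicates cannot separate the two.

The missing quantity is the residue, (1 − f) × D. To sample it, drain each vessel, add a fixed volume of 10% v/v acetic acid for 1 hour and read at 570 nm. This gives

A = k′ × R,

where R is the residual dye released. Since k′ differs from k, the raw readings cannot simply be summed. Each constant cancels, however, in a ratio taken within one solvent.

Therefore elute both sets twice, and report E(treated)/E(control) alongside A(treated)/A(control), expecting the first to be near one and the second above it.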